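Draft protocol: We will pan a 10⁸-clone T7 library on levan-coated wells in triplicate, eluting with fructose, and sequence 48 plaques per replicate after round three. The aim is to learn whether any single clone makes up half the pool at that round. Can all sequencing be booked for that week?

Comments: A fixed endpoint can conceal whatever is still rising. Stimulated horse blood, for unknown reasons, emits its peak light well after recordings designed for other mammals would end. Similarly, at about 15-fold enrichment per round, a one-in-10⁸ glycan binder needs six or more rounds to reach 10%.

Such binders may well go unseen here. But that misleads only when the question concerns eventual recovery, and yours concerns dominance at round three. A clone too rare to pick cannot be half the pool.

1. Book the sequencing as planned.
2. Stop all replicates at round three.
3. Report each leading clone's fraction with a confidence interval.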